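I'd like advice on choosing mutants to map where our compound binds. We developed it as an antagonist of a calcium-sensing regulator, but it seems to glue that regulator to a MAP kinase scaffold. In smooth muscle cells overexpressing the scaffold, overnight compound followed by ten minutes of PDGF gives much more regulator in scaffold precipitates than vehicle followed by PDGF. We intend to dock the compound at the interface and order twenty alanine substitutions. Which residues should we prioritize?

Hold the order until you know whether PDGF removes the regulator from the scaffold. Both of your samples were stimulated, so the apparent gain could be a loss in the vehicle lane. In that case, there may be no drug pocket at the interface to map.

Calmodulin illustrates the possibility. It leaves KSR1 within about a minute of EGF exposure, and CGS9343B stops it leaving without strengthening resting association. The contrast can persist through lysis and hours of precipitation. Support comes from a single drug and overexpressing line, so check your own system in this order.

1. Settle the buffer. Lyse and wash with either 1 mM calcium or 1 mM EGTA, and use the condition that preserves the interaction.
2. Follow PDGF alone at 0, 1, 5 and 10 minutes. Establish the direction of change and select a time when it is complete.
3. Cross vehicle and compound with the presence and absence of PDGF, on at least three separate occasions. The unstimulated lanes are the ones your decision depends on.
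4. Express each lane as R = regulator/precipitated scaffold, with resting vehicle scaled to 1. Calculate R(PDGF) − R(resting) for each treatment. Full release is near −1, and full protection is near 0.
5. Verify that overnight dosing preserves viability, protein abundance and resting binding of partners such as MEK and ERK. Blot for activated PDGF receptor, since inhibiting it could produce the same retention.
6. Examine scaffold recruitment and ERK activation in membrane and cytosolic fractions. A retained complex may signal less.

If resting binding is unchanged and release is blocked, investigate the release step, and confirm the effect with an unrelated antagonist and endogenous scaffold. If resting binding rises, stabilization becomes more plausible. In either case, order interface mutants only once you have evidence of direct stabilization, ideally with purified proteins.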